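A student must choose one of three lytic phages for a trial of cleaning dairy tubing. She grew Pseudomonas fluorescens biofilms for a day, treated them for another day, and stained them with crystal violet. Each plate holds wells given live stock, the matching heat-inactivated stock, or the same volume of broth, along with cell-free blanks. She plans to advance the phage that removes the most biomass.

**1. Which wells should anchor her ranking?**

She should use the broth wells. Heated stock cannot infect, but it can increase biofilm. Dividing by it would then exaggerate removal and could hide stimulation by live phage. The winner might simply be the candidate whose heated stock builds the most biofilm.

**2. What should she calculate?**

Within each independent experiment, she takes blank-corrected means for live stock (P), heated stock (H), and broth (U). She ranks candidates by 100 × (P − U) / U, with the most negative first. Beside each, she reports 100 × (H − U) / U as a separate treatment effect. A candidate with P at or above U has shown no removal, however far it falls below H.

**3. Must the two baselines give different winners?**

No. Evidence for the heated-stock effect is narrow, and laboratories disagree, so she should check H/U for every stock. Values near one make the baselines interchangeable. Values that differ among stocks can reorder the candidates and send the wrong phage into the tubing trial.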